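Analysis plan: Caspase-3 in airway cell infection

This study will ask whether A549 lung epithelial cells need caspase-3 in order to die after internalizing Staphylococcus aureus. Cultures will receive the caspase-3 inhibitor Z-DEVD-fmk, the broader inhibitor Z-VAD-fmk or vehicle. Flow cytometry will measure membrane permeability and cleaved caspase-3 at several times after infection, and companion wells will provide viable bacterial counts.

Primary comparison. We will attempt to establish caspase-3-deficient cells, confirm loss of the protein, and infect them alongside matched controls without inhibitors. At each time, we will subtract each line's uninfected dead fraction from its infected dead fraction and compare the lines. Less death in deficient cells will support a requirement. Caspase-3 cleavage will count only as evidence of activation.

Rationale. Inhibitor rescue cannot carry this conclusion. Z-VAD-fmk lowers the activity of purified staphopain A, a secreted S. aureus protease that speeds killing in lung epithelial lines. That does not establish that Z-DEVD-fmk does the same, but their shared reactive group is a reason to test it.

Terminology. Death reduced by a compound will be termed "Z-VAD-fmk-sensitive" or "Z-DEVD-fmk-sensitive". Similar bacterial loads will not upgrade these terms, because in HeLa cells the absence of staphopain A can sharply reduce early lysis with no detectable change in load.

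Enzyme control. Each 200 μl reaction will contain 200 ng purified staphopain A and 200 μM Z-Leu-Leu-Glu-AMC in 0.1 M sodium phosphate (pH 7.4), 1.25 mM EDTA and 2 mM fresh DTT. Conditions will be vehicle, E-64 and each caspase inhibitor at its culture concentration. Following 22 hours at 37°C, fluorescence will be measured (excitation 345 nm, emission 445 nm) and an enzyme-free blank subtracted. Runs lacking E-64-inhibitable activity will be treated as uninformative.

Interpretation. If a compound reduces that activity, its protection will be reported as compatible with either a host or a bacterial target, since a purified enzyme cannot reveal what is inhibited within cells. If it does not, we will consider staphopain A an improbable target at that concentration and retain controls for host off-targets.

Decision rule. We will report caspase-3 dependence only for times at which inhibitor-free evidence shows that caspase-3 is required.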